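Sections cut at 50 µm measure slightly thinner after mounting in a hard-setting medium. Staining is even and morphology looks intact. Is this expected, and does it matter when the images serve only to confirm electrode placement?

Yes, it's expected, and it doesn't matter for confirming electrode placement. Sections flatten as they dry and the medium cures, mostly in thickness, so the track keeps its position relative to nearby landmarks. With even staining and intact morphology, you can go ahead and image.

1. Match the section containing the tip or lesion to the atlas by landmarks, checking its neighbours to find the track's deepest point.
2. Use the 50 µm cutting thickness to calculate distance through the series, counting any skipped sections, because the mounted thickness would underestimate it.

If you later need 3D morphology or depth measurements, use a non-setting medium with a spacer. There's no need to remount these.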